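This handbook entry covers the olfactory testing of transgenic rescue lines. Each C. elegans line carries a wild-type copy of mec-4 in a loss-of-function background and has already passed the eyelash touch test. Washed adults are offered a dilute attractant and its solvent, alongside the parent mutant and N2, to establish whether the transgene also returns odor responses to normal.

1. Let every line disperse on blank agar for 15 minutes before spotting attractant and solvent. Washed mec-4 parents clump about that long and would miss the freshest gradient, which omitting origin worms cannot correct.
2. Add azide to both spots 5 minutes after the attractant, so that it cannot catch worms beforehand.
3. After a shared interval of over 2 hours, compute (attractant − solvent) / (attractant + solvent) from trapped animals alone, since stragglers dilute slow lines' scores.
4. Verify dispersal by eye for each new line, because these times rest on one allele.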